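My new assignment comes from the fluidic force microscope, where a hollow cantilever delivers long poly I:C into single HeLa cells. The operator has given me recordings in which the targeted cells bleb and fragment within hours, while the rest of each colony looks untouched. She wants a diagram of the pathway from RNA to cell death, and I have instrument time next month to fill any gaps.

Most people would knock out cytosolic receptors, find PKR and stop. That would leave my diagram missing a branch, since even precise injection cannot rule out endosomal sensing in the targeted cell. By arresting translation, PKR drains cFLIP and frees caspase 8 to respond to normally harmless TRIF signalling.

I will therefore book sessions for unedited cells and cells missing TRIF, PKR or both, recording hours 3 through 24. Another dish gets 20 mM ammonium chloride six hours beforehand. If neutralising endosomes and removing TRIF each slow death, I will draw both branches.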